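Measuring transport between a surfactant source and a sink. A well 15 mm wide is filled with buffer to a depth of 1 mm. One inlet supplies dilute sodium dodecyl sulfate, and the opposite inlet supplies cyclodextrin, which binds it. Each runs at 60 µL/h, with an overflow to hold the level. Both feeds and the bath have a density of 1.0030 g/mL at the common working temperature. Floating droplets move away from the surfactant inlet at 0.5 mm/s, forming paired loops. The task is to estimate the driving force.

Paired loops are ambiguous when concentrated feeds, such as molar acid and base, enter a lighter bath. Those feeds can drive circulation by themselves, possibly through buoyancy, and surfactant-free controls are then needed before any motion is assigned to the surfactant.

Here all three liquids have the same density, and there is no strong neutralisation to heat them. Even a mismatch in the last quoted digit, 0.1 kg/m³, gives a buoyant speed Δρgh³/(48μL) of only 1 to 2 µm/s, where h is depth, L is width and μ is viscosity. Pumping gives about 1 µm/s. The ordinary Marangoni analysis therefore applies.

Measure the surface speed u along the line between the inlets, away from the walls, and calculate Δγ ≈ 4μLu/h. With μ = 1 mPa·s, the stated speed corresponds to about 0.03 mN/m. Report this as an approximate effective tension difference across the well. Tensiometry on the separate feeds will usually give a much larger value, because spreading and mixing continually flatten the gradient during the experiment.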